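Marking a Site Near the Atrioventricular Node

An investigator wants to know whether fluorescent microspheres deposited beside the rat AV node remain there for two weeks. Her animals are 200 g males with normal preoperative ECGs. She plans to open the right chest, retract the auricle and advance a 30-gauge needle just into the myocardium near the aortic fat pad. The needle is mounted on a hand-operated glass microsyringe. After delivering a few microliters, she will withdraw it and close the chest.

The ordinary injection is appropriate. Needles become especially hazardous at this site when they carry electrosurgical current, because coagulated muscle clings to the metal and tears away during removal. That is the reason to use a narrow, blunt surface electrode when the aim is to burn the node. This needle is attached only to a syringe. Nothing heats it, and the microspheres have to be placed within the tissue, so she should proceed with the puncture.

She should identify the aorta, direct the needle away from it and limit the depth with a stop. After aspirating gently to check for entry into a chamber, she injects slowly, pauses to reduce backflow and withdraws along the same track. Light swab pressure usually controls oozing. An ECG will show whether the injection has disturbed conduction, and sections at two weeks will show where the particles lie.

Any cardiac puncture can bleed, and experience with procedures in this region varies between laboratories. She should therefore verify hemostasis and placement in her first few animals.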